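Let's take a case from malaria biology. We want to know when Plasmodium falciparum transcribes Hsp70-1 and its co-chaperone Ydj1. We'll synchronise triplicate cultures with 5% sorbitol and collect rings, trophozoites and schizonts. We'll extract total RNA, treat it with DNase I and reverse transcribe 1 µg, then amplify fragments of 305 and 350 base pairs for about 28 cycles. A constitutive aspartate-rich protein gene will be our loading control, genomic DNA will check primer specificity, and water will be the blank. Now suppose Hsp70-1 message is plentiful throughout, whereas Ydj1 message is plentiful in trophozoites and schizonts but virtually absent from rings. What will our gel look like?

Each band depends on how much template enters the PCR. With equal amounts of RNA and about 28 cycles, we expect plentiful messages to give strong bands and a virtually absent message to give little or nothing.

We might wonder whether surviving genomic DNA could fill in the empty lane, since our primers amplify it too and the water blank would not reveal it. For that to happen, enough intact DNA would have to escape both RNA extraction and DNase I to rival the cDNA. After these treatments we expect only traces, whereas an abundant transcript supplies many copies per parasite. A thousandfold difference in template, as a rough illustration, means a lag of about ten cycles. Rings also contain just one genome each, having not yet begun DNA replication. Residual DNA is therefore unlikely to change what we see at this cycle number.

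Our gel will show a strong 305 base pair Hsp70-1 band in rings, trophozoites and schizonts. The 350 base pair Ydj1 band will be strong in trophozoites and schizonts, but absent or barely visible in rings. The aspartate-rich protein control will be about equally bright at all three stages, confirming that the ring samples contained usable cDNA. Genomic DNA will give one band of the expected size for each primer pair, the water lanes will be empty, and we should see the same pattern in all three cultures.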